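Dipyridamole blocks transporters that let uridine into cells, yet control cells given it can contain more uridine by mass spectrometry. Those transporters also let uridine out, so the drug may be trapping it, including the cells' own supply.

At a repaired DNA break in yeast, an acetyl tag carried by new histone proteins can show no rise even as histones arrive. Enzymes probably strip it off too quickly. In both cases, the quantity present misreports delivery because it also depends on removal.

**Exercise**

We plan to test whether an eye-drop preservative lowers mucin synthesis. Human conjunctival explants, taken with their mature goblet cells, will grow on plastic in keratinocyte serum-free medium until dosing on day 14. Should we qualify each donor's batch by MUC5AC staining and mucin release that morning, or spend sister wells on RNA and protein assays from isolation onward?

**Solution**

The first option treats available product as evidence of manufacture, although a slowly emptied reserve can outlast its source. Mucin brought from the donor may linger as the uridine seems to, giving the reverse of the histone error. You could declare the preservative harmless because there was no synthesis left to inhibit.

Choose the sister wells. These outgrowths can stain and release mucin after losing detectable MUC5AC transcript and nearly all full-size protein. Freeze fresh donor epithelium on day 0, and harvest outgrowths on days 7 and 14. Measure mRNA by RT-qPCR, blot for protein around 500 kDa and above, and assay stored and secreted mucin per unit of cell protein. Expect failure in this medium, and dose only batches whose measures hold through week two and remain adequate against day 0.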